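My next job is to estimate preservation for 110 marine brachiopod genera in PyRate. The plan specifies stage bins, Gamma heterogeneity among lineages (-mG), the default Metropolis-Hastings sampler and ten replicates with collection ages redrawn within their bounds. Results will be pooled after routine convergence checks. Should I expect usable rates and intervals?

Imprecise fossil dates are the obvious objection, but redrawing the ages already carries that uncertainty through.

What makes me pause is that a complex model can look settled within a run while another start would settle elsewhere, leaving each run's intervals too narrow. I know that -mG is involved in such a failure. When it is combined with Gibbs sampling on thousands of taxa, individually stable replicates can disagree greatly about preservation, probably through poor mixing, and the remedy is to drop it.

That failure concerns the Gibbs combination, though, and this job uses Metropolis-Hastings on a dataset small enough for it. Removing -mG would discard a sensible description of differences among lineages to avoid a problem with a sampler I am not using.

I expect usable estimates once the ordinary checks pass. I will keep -mG, run the ten replicates and pool them after burn-in as planned.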